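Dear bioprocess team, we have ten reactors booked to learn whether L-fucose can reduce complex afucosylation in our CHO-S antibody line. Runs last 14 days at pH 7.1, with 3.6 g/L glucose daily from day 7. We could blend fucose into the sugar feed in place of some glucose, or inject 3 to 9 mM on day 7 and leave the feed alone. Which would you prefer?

Dear colleagues, your options differ in whether the additive remains a sliver of the total supply of its kind. A precursor kept that scarce may show little of its capability, possibly because the dominant nutrient outcompetes it. Your largest injection is under half of one day's glucose, so it could produce a false negative.

We favor the blend, since fucose can work as a substantial feed fraction where boluses fail. Run duplicates at 0, 17, 33 and 67% by mass at every feed. We will watch for glucose depletion, and the highest level may sacrifice roughly 20% of titer.

The advantage isn't seen in all labs, and may reflect dose or timing. Please use the last pair to check, giving the 33% group's fucose, about 1.2 g/L daily, with glucose left at 3.6 g/L.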